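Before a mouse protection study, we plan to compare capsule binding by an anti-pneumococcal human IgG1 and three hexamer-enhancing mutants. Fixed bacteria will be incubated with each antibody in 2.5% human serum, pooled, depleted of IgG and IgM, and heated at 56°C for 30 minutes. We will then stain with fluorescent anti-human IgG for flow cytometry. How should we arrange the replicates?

Donor antibodies would ordinarily raise your background, but depletion deals with that.

You are comparing variants in one species' serum ahead of work in another, which can mislead when the readout depends on something active in that serum. In phagocytosis assays, a wild-type IgG1 can look nearly inert with human serum and yet protect mice, probably because it works better with their complement.

That requires working complement to contribute to the signal. Your heating step inactivates it, and you are measuring only bound antibody. Keep your diluent. Run full titrations in duplicate on three separate days, with all four antibodies on each plate, and compare half-maximal binding concentrations using days as the replicates.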